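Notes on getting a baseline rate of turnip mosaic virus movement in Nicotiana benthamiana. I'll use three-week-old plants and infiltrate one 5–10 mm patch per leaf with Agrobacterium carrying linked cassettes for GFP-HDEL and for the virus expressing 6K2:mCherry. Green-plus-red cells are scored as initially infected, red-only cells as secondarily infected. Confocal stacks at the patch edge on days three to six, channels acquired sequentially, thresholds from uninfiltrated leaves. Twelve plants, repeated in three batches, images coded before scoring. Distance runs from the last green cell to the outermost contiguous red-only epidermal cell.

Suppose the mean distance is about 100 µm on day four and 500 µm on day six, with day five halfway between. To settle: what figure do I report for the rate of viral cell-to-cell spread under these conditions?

GFP-HDEL stays in the ER of cells that received the T-DNA, while 6K2:mCherry is made from the viral polyprotein wherever the virus replicates. Could the red protein reach neighbours alone and mimic infection? 6K2 is an integral membrane protein held in replication vesicles, so it cannot diffuse like free mCherry. Any carry-over would fade sharply with distance and could not sustain a front advancing steadily across several cells. A constant fringe would also cancel when I subtract distances.

The front advances 500 − 100 = 400 µm in two days, with day five consistent with constant speed. I'll report **about 200 µm per day (roughly 8 µm per hour)** through the epidermis over days four to six.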